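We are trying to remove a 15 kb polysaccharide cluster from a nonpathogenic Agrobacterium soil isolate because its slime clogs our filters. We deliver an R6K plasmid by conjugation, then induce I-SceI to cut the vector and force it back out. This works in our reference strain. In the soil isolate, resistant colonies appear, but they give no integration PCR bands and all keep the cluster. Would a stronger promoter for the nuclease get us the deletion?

A stronger promoter is unlikely to help. Cutting resolves an integrated vector, and you have no sign of one. Your R6K donor cannot replicate in this host, so it must recombine quickly or vanish, just like a sacB suicide plasmid.

First, plate the untouched recipient on your antibiotics and choose markers that it cannot already resist. Then rebuild on pVS1, checking that your isolate maintains it. Assuming spectinomycin is suitable, insert its resistance gene plus sfGFP, enclosed by direct FRT repeats, between 1 kb flanks of the cluster. Add sacB, eforRed and another resistance gene outside the flanks. Replication should buy time for crossovers, while the colors reveal which portion each colony retains.

Once the donor is in, culture about eight colonies individually overnight with no antibiotic, which lets them shed it. Select on M9 with spectinomycin and 10% sucrose, and purify the green colonies that develop no red. Use primers beyond both flanks to prove replacement. Transient Flp expression will then remove the markers, leaving one FRT site.

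The success rate in your isolate is unknown, so try a small batch first.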